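Someone testing a polymer in sewage sludge would naturally suppose that carbon gone from solution has been eaten. Some may merely have moved, probably as fragments clinging to solids or glass. Oxygen uptake gives a sounder measure of what the microbes consume.

Someone testing sports drinks might equally suppose that water not passed as urine stays in the body. With concentrated milk drinks, an appreciable amount can leave in stool, which must be measured too. Both accounts overlook an exit and so inflate the quantity of interest.

**Worked case**

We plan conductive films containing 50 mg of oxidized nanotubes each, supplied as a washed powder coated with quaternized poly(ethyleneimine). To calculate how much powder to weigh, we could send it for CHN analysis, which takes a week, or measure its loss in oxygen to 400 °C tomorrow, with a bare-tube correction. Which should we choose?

The quicker route also assumes a single exit. Wherever a second one escapes the control, its traffic is charged to the first.

Departing polymer here corresponds to metabolised carbon, and the overlooked exit is probably combustion of the tubes. They seem to burn with their coating at temperatures harmless to bare tubes, inflating polymer content as much as two- to threefold. We would underestimate the tube fraction and put too much powder into every film.

Wait for CHN. As in the sludge test, the answer is a more specific signal, since this extra loss cannot be weighed separately as stool can. Submit thoroughly dried powder, starting tubes and the identical quaternized polymer. From their nitrogen percentages, the polymer fraction is f = (N_coated − N_tubes)/(N_polymer − N_tubes). Weigh 50/(1 − f) mg of powder per film.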